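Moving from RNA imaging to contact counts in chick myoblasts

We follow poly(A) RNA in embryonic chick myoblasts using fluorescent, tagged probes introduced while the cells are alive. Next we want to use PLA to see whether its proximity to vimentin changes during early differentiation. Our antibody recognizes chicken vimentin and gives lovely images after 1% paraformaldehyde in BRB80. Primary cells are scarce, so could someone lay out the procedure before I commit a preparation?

Best answer: Spend your first cells on choosing the fixation, with methanol–acetone as the favorite. Paraformaldehyde at 1% can give beautiful vimentin images yet miss RNA contacts in PLA, and stabilizing the cytoskeleton with BRB80 does not cure that. People avoid methanol for fear of washing out RNA, but with probes hybridized in living cells, probe signal holds up while vimentin PLA signal rises. You can therefore pick what suits the protein.

First, set up three groups for each fixation: tagged probes, untagged probes, and tagged probes in cells given 6 mM acrylamide for 4 hours to disrupt vimentin. Rest all of them in growth medium for 15 minutes after probe delivery.

Second, treat one set with methanol for 10 minutes and acetone for 2 minutes. The convention is pure solvents at −20 °C, followed by three rinses in PBS. Treat the other with your 1% paraformaldehyde for 10 minutes and 0.2% Triton X-100 for 5 minutes.

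Third, work out antibody concentrations for PLA itself, starting at one half to one twentieth of those you use for immunofluorescence.

Fourth, run the assay and image the full depth of about 30 cells per condition. Calculate PLA frequency as puncta / probe volume, and overlap as 100 × probe volume coinciding with PLA signal / total probe volume.

Fifth, inspect the controls. Untagged overlap should be no more than about 0.2%, acrylamide should remove nearly all puncta, and probe volume should be comparable between fixations.

Finally, repeat the comparison and adopt the treatment with the greatest specific PLA signal that keeps RNA and filaments intact. Use it at every stage of differentiation.

The supporting evidence is slim, so the gain with your chicken cells needs measuring. It may partly reflect permeabilization, and it says nothing about 4% paraformaldehyde or probes applied after fixation.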